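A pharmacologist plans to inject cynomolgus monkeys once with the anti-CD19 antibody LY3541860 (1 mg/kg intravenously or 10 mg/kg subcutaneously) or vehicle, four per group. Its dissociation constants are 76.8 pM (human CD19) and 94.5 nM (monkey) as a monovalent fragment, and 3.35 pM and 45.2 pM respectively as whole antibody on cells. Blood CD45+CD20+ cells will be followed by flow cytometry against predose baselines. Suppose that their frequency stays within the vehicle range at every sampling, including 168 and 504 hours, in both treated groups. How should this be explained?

The cytometer counts cells carrying CD45 and CD20, neither of which the drug binds. Masking or internalization of CD19 therefore cannot make B cells vanish from the gate, and killed cells would not linger there for weeks. A depleting antibody should lower this frequency markedly within days, whereas a non-depleting one should leave it tracking vehicle. However, an antibody that never engaged its target would also leave it unchanged.

That possibility deserves a calculation, because monovalent binding to monkey CD19 is about 1,200-fold weaker than to human CD19. The animals receive whole antibody, though, for which the gap on cells is only about 13-fold and the dissociation constant is 45.2 pM. In roughly 40 mL/kg of plasma, 1 mg/kg gives an initial concentration near 170 nM, several thousand times that constant. Even a hundredfold decline would leave about 97% occupancy. The subcutaneous dose should reach several hundred nanomolar, and ordinary IgG clearance would leave it far above the constant at 168 hours and probably at 504 hours. Faster clearance might erode late coverage, but depletion would already have begun, and B cells generally take weeks to recover. Inadequate exposure is thus an unlikely explanation.

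A frequency could also conceal a loss if other leukocytes fell in parallel. Hiding substantial depletion would require a matching fall at every sampling in both groups, which is implausible for a B-cell-directed antibody.

The best explanation is that LY3541860 binds monkey B cells without appreciably depleting them from blood at these doses over three weeks. Weaker monkey affinity does not undermine that reading. The result does not establish whether B-cell function is inhibited or whether tissue populations change.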